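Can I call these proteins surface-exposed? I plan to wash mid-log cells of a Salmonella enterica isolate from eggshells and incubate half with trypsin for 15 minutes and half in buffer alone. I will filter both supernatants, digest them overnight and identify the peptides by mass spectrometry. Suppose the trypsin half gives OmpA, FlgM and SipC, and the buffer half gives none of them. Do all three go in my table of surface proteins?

**Best answer:** Most people would subtract the buffer list and keep all three. That assumes secretion contributes equally to both halves. In live Salmonella enterica briefly treated with trypsin, secreted proteins such as FlgM and, in some strains, the Sip proteins appear in the treated sample yet go undetected in the control, even after overnight digestion. The reason is unsettled, and subtraction would pass them whether or not they sit on the surface.

Annotate your hits as surface-anchored, secreted or cytoplasmic, and watch ribosomal proteins and elongation factor Tu for lysis. Then compare the known secreted proteins between halves. If they are similar, use the control as usual for those proteins. If they are absent from both, the comparison tells you nothing until you confirm that your isolate secretes them. If they are trypsin-only, do not trust subtraction for location.

With the result you describe, report FlgM and SipC as showing protease-dependent recovery. Keep OmpA as a surface candidate, and confirm it independently, for example by antibody staining of intact cells.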